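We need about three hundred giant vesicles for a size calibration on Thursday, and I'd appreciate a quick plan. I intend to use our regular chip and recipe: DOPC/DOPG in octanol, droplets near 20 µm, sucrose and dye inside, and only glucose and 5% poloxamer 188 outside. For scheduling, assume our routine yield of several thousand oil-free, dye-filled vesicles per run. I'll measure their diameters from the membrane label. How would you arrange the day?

One ordinary run should cover it. Glycerol-free recipes with 5% poloxamer can lose nearly all their vesicles as the octanol separates, but labs differ in this for unknown reasons. Anyone unsure of their own setup should count intact vesicles at both 5% and 0.1% w/v.

Your routine yield already answers that question. It counts vesicles that are oil-free and still hold dye, and it far exceeds your needs. Lowering the poloxamer would only risk stalled separation.

1. In the morning, prepare your regular solutions and match their osmolarities.
2. Run the chip at its established settings, adding poloxamer as you always do.
3. While the oil separates, check the microscope's scale with a stage micrometer.
4. Select filled, oil-free vesicles as usual, passing over any with caps.
5. Focus on each vesicle's equator, and measure three hundred diameters across several fields.

Use your regular 5% recipe on Thursday.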